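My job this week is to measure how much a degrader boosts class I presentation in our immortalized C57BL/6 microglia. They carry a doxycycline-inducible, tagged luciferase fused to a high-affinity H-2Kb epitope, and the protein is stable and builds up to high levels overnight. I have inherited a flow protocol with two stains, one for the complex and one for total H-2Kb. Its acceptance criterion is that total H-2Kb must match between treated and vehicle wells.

First I must replace that acceptance criterion with two controls: H-2Db staining and antigen-free parental cells, each with degrader and vehicle. Surface class I can be short of peptides, so emptying an overnight store of antigen could raise total H-2Kb. The old rule might reject my best runs.

If H-2Kb alone rises, and only in expressing cells, that supports extra supply. If parental cells respond, the drug is acting independently of antigen. Untagged luciferase carrying the same epitope should show no change in abundance or presentation.

I will follow antigen, complex and both totals from 30 minutes to 24 hours, sampling closely around two hours. After subtracting stained parental background, I will calculate 100 × (1 − untreated/treated). I will not divide by H-2Kb, since that would cancel some of the induction.

To isolate stored protein, I will withdraw doxycycline, confirm that the transcript has fallen, and then add degrader, comparing this with starting induction and degradation together. Rising totals are known from only one macrophage line, so I need to measure whether microglia do this.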